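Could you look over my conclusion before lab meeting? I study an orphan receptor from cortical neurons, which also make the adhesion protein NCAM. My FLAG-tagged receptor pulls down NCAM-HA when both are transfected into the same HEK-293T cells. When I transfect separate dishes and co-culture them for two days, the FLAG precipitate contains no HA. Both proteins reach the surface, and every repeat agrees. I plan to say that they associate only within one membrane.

Hold that conclusion. Your receptor may need NCAM in its own membrane to capture NCAM next door, and separate transfections would miss this every time.

Co-transfect the receptor with NCAM-Myc, tagged on the cytoplasmic side, and culture those cells with your NCAM-HA cells alongside the original pairing. Precipitate FLAG and blot for HA, which only neighbours supply. HA per recovered receptor must exceed that from empty-vector neighbours and from separately prepared, pooled lysates, and omitting the receptor should leave a clean lane. A band appearing only with NCAM-Myc supports an intercellular complex needing NCAM on both sides.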